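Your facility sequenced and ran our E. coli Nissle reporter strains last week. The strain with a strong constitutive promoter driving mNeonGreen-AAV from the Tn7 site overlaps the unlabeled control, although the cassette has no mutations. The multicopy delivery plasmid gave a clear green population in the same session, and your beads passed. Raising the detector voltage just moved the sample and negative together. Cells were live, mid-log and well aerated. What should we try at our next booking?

Bring the same Tn7 construct with the milder ASV tag in place of AAV, plus an untagged version. Most likely, one gene copy plus continuous degradation leaves too little mNeonGreen to clear autofluorescence, and much of it may be destroyed before it matures. mNeonGreen is unusually sensitive to these tags, so AAV can erase its signal even with a strong promoter. The plasmid compensates with copy number and may also saturate the proteases. More voltage can't help because it amplifies autofluorescence too.

Run both new integrants beside the AAV one, unlabeled Nissle and the plasmid strain. Grow them in M9 glucose with casamino acids, dilute into filtered PBS, and use 488 nm excitation with a filter near 530/30. Trigger on side scatter, gate tightly, and compare medians from about 50,000 cells, since a small shift can hide within overlapping peaks. Run the plasmid strain last to avoid carryover.

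If the untagged strain is bright, use it for labeling or steady expression. If you need turnover, ASV can still give mNeonGreen a half-life of about an hour. Tag performance varies between labs and strains, so check it in Nissle: stop translation with chloramphenicol and spectinomycin, if your strain is sensitive, and follow the background-subtracted ratio of tagged to untagged signal every ten minutes for three hours. If ASV is too dim, add a stronger ribosome binding site. If the untagged strain is also dark, expression is the problem, so confirm both Tn7 junctions if sequencing didn't cover them, then change the ribosome binding site or promoter.

Should the booking come before the new strains, an hour of aeration in PBS gives only a rough maturation check, as degradation continues. Your time is better spent moving the booking, or switching to an integrated luciferase if population averages would do.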